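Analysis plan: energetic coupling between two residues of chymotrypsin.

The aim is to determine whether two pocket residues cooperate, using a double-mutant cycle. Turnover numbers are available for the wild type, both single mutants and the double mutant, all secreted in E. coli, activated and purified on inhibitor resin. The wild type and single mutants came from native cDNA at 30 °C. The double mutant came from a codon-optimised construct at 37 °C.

Before calculating coupling, we will remake the double mutant in native cDNA and prepare all four proteins at 30 °C in independent replicates. Gene version and growth temperature can alter apparent kcat severalfold despite inhibitor purification. Because coupling is −RT ln[(kcat,double × kcat,WT)/(kcat,A × kcat,B)], a threefold artefact in one term creates about 0.65 kcal/mol of false interaction at room temperature. Such shifts are documented only narrowly, so we will repeat the whole cycle at 37 °C as a check. Any coupling estimated from the existing values will be labelled confounded.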